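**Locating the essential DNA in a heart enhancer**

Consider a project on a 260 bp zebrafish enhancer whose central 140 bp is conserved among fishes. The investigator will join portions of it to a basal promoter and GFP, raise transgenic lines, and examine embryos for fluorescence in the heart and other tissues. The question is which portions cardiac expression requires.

Each fluorescence pattern arises from a whole construct, including the insert, its neighboring DNA and the promoter. Deleting flanks alters that arrangement as well as removing sequence, and can give a different answer from replacing them. In C. elegans, the twk-16 enhancer stripped of both flanks is weakly active in its target and active in many other neurons. With its flanks replaced at their original lengths, it is silent. In fish, this is a possibility to check.

The mechanism remains uncertain. The isolated core might be regulated differently from the full element, or might owe its activity to a nearer promoter or a newly formed junction. The practical advice is the same in each case.

Compare the intact enhancer and core with three 260 bp variants carrying composition-matched replacements of the left flank, right flank and both. Use one vector and at least three marker-selected lines apiece, scoring cardiac and noncardiac expression separately. Wherever deletion and replacement differ beyond line-to-line variation, retain the flanks and dissect the complete element.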